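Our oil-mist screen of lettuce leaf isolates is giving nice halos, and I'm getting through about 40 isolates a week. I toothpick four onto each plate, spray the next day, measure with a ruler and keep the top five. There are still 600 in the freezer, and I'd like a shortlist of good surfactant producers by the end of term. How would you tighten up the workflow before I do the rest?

I'd switch to a quick, dense first pass and save careful measurement for the hits. At 40 a week you need 15 weeks, whereas 600 isolates plus controls fit in seven 96-well plates. I'd also stop keeping the top five, since that discards good isolates in strong batches and keeps mediocre ones in weak batches.

1. Array the isolates in broth, grow for one to two days, and freeze a copy in 15 to 20% glycerol at -80°C.

2. Stamp or pipette 1 to 2 µL onto agar, about 24 per 150 mm plate or 12 per standard dish. Pilot this with isolates you've already scored, and widen the spacing if halos overlap. Toothpicking over a printed grid also works.

3. Include a reliable producer and a nonproducer on every plate. Keep the medium, agar volume, drying, incubation time and spraying constant so that batches are comparable.

4. Photograph at a fixed time after spraying, with low side lighting and a ruler in frame. Score halos as absent, small or large, and give slow growers another day on an unsprayed duplicate.

5. Add a drop test before cutting the list, since halos may underrate poorly soluble surfactants that stay near the colony. Vortex an unsprayed colony of each isolate in 500 µL of water, put 20 µL on Parafilm and measure the drop's width after one minute, with water and 1% SDS as controls. Wider drops mean more activity.

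6. Streak the best 60 or so, taking the leaders from each test, to purity and retest in triplicate at four per plate, alongside your earlier winners. Measure from colony edge to halo edge, relative to the positive control, and note colony size.

7. Grow the best 20, again from both tests, in broth and test cell-free supernatants by drop collapse or oil spreading, with a medium blank. The mist assay is very sensitive, so a good halo doesn't guarantee a useful yield in liquid. Rank by how many twofold dilutions stay active, and measure surface tension if you can.

8. Identify the best ten by 16S before scaling up, to flag possible pathogens. Choose across taxa and source leaves, since collections often contain the same strain repeatedly.

At about 200 isolates a week, allow three weeks for the first pass, a few extra days for drop tests and another three or four weeks for confirmation.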